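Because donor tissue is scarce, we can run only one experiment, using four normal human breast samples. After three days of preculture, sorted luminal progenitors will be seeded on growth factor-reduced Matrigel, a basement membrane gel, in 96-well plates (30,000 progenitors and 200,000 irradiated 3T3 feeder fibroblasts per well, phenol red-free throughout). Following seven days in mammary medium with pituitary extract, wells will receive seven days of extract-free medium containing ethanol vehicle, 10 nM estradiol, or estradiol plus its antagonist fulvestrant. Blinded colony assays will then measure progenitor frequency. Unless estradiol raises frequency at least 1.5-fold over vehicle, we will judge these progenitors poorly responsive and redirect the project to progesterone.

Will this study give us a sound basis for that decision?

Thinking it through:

Estradiol can only show an effect if the vehicle wells leave room for one. Phenol red is a weak estrogen, but it is absent throughout. Pituitary extract supplies hormones and growth factors, but it is withdrawn for the treatment week and all arms share the earlier exposure. Neither is likely to hide a response, and ethanol is controlled by the vehicle arm.

Matrigel retains some growth factors even in its reduced form, including TGF-beta, which can restrain estrogen receptor-positive cells. However, the amounts are small, and basement membrane helps to preserve receptor expression, so the gel is worth keeping.

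The feeders are harder to dismiss. Irradiation stops division but leaves secretion and metabolism running. A well has about 0.32 square centimetres of floor, so 200,000 fibroblasts amount to over 600,000 per square centimetre, several times confluence, and nearly seven per progenitor. They will consume nutrients and release progenitor-supporting factors into roughly 0.2 mL of medium, continuing after the extract is removed. Estrogen acts on breast epithelium largely through local growth signals such as amphiregulin, whose downstream pathways overlap with those driven by fibroblasts. The feeders could therefore supply much of the stimulus that estradiol would otherwise provide. If, for illustration, they held colony frequency at 25% against a ceiling of 35%, even fully responsive cells could rise only 1.4-fold.

Fulvestrant would not expose this, because support that bypasses the receptor survives its blockade. All three arms would look alike, just as they would with unresponsive cells, and all four donors would share the bias.

As designed, the study could support a positive finding, but a negative one would not justify moving to progesterone. Masking by feeders is far from certain, and results differ between laboratories, yet it is plausible enough to matter in an unrepeatable experiment. Each donor's cells should be split so that all three treatments run on Matrigel both with and without feeders, and the project redirected only if both conditions yield countable colonies and miss the threshold.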